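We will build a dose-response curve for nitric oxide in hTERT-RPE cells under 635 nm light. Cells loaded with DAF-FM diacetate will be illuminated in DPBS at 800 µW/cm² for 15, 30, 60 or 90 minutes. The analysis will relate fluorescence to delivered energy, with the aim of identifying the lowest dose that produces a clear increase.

Most people would first run every dose in plain DPBS and fit a curve. Yet at 60 minutes (2.88 J/cm²), these cells show no detectable response without substrate. Pyruvate gives a rise of about 15%, while succinate gives a fall. For reasons still unexplained, the baseline is also severalfold lower without pyruvate.

We will therefore supplement the DPBS with 8 mM sodium pyruvate. A preliminary plate at 2.88 J/cm² will compare this with no substrate and any proposed alternative fuel. Each buffer will have lit wells, foil-covered wells and cell-free wells with free DAF-FM, read immediately and an hour afterward. A total absence of rises will trigger checks of loading and light output.

The pattern cannot be assumed at other doses, so each duration will have its own covered controls in the same buffer. We will report raw fluorescence and 100 × (lit − covered) / covered, confirming NO independently. Once pyruvate gives a cell-dependent rise beyond the covered scatter, we will run the whole curve in it.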